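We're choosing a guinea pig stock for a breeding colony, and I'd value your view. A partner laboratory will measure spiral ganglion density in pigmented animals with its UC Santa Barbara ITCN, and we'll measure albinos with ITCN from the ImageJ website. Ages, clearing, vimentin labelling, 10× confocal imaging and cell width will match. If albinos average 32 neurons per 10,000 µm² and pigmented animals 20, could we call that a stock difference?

Each group will pass through its own copy of the analysis tool, so anything that differs between the copies will look like biology. Agreeing on settings doesn't prevent this if one copy lets you choose how strict detection is and the other silently chooses for you.

That is reportedly how the two ITCN versions differ. Your partners can set a threshold, while yours runs at 0.0 and finds about 1.6 times as many neurons as a human counter, probably by treating minor intensity peaks as somata. If they use 0.1, identical ears would give about 20 there and 32 with you. You could found a colony on a difference made entirely by software. Indeed, any mean above 30 is reason to check the threshold.

Ask which value they use, then have both laboratories count with the Santa Barbara version at 0.1. Were recounting impossible, you could multiply your whole-cochlea mean by about 0.63, leaving any counts made at 0.1 untouched. That turns 32 into about 20, and leaves no evidence of a stock difference. The factor rests on limited data, so before trusting any remaining gap, calibrate both sets against blind hand counts of identical areas from every turn.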